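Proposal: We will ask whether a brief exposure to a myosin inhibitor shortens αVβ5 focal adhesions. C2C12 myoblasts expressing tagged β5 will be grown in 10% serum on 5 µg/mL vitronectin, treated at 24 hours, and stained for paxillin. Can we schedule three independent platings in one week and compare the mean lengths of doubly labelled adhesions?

Review: An early harvest on a receptor's standard ligand can miss structures that assemble long after binding. Large αVβ5 networks are such structures, needing about ten days on vitronectin. Anyone wanting them this quickly would use fibrillar collagen I, and identify them by integrin and stonin1 because they mostly lack clathrin.

These cultures will very likely have no large networks, but that cannot alter the answer. The question concerns focal adhesions, which are present on vitronectin after one day, and requiring paxillin excludes networks from the measurement anyway.

The schedule can stand. Keep the coating and the 24-hour treatment, measure adhesions positive for both β5 and paxillin, and compare inhibitor with vehicle using each plating as one replicate.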